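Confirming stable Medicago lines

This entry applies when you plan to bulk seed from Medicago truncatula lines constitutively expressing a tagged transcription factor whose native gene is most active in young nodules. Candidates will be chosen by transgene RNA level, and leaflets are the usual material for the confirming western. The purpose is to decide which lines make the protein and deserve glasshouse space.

1. Blot young nodules next to expanded leaflets from one RNA-positive line before screening the rest. Leaves alone can condemn a working line. Wheat overexpressing tagged PLATZ1 shows nothing in expanded seedling leaves, but gives a band in apices and young stems, where its own gene is active. By analogy, nodules are a reasonable bet here.
2. Load equal total protein, and include untransformed nodules, untransformed leaflets and a tag-positive extract. These expose background bands and failed detection.
3. If leaflets are blank, incubate protoplasts from them with 50 µM MG132 or DMSO alone, extracting at zero, two and four hours. Blocking the proteasome reveals PLATZ1 in wheat leaf cells within two hours, and a similar response would show that your line makes its protein.
4. Do not choose the tissue from a transient assay. Transfected leaf cells can give a strong band when stable leaves give none.
5. Screen at one age in a tissue that worked, so that lines are comparable. Use leaflets if they did. Bulk the positives, and keep RNA-rich negatives until they have had both the nodule blot and the inhibitor test.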